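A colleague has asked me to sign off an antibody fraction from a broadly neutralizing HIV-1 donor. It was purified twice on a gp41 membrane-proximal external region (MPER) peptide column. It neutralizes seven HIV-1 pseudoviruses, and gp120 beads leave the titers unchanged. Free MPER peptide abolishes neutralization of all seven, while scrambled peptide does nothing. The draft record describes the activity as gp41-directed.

The usual move is to read survival on gp120 beads as pointing away from the monomer's epitopes, and its weakness is that N332-supersite antibodies can survive too. With unmapped whole plasma, I would test single and double glycan knockouts in at least four backgrounds. Findings on that problem vary between labs, so I would compare knockouts with adsorption myself.

Here, though, free MPER peptide specifically removes all the neutralization, in a fraction already selected on that peptide. No activity is left for a hidden N332 response to explain. Unchanged titers after gp120 are just what I should expect, and glycan mutants would not alter this decision.

I will do the routine review. I will check the virus-only and cell-only wells, verify that control ID50 divided by treated ID50 stays within twofold for gp120 beads and scrambled peptide, and record the losses with MPER peptide. Then I will sign it off as MPER-directed, noting that the label applies to this fraction and does not describe the donor's entire response.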